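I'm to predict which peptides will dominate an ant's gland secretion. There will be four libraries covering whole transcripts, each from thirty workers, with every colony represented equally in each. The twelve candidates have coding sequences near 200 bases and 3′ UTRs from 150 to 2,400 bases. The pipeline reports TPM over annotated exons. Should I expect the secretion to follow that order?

One odd colony dominating would be the usual worry, but the balanced pooling deals with that.

What bothers me is that the measurement responds to more than its target. Anything else it registers gets booked as target, and a minor component can look major. I remember that the S9.6 antibody, used to measure DNA:RNA hybrids, also binds double-stranded RNA, so a strong spot may contain little hybrid.

Here the bystander is UTR sequence, which exon counting includes. Some peptide genes have far deeper coverage there than in the coding sequence, and nobody knows why. Dividing by transcript length won't repair uneven coverage. So I expect that any such gene will rank too high, and its peptide may be scarce or undetectable.

I'll base my prediction on coding depth: aligned bases from start to stop codon, counting overlapping mates once, divided by coding length. I'll normalise within libraries and average the four. Then I'll inspect all twelve coverage plots, preferring the coding rank wherever UTR reads explain a disagreement.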